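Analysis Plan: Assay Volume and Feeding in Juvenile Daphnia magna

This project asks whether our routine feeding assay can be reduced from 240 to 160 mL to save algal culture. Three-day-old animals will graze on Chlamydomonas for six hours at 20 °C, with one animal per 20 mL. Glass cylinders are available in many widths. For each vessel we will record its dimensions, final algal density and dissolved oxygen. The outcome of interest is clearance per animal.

**Primary comparison.** We will compare volumes only at matched ratios of water depth to internal diameter, r. Higher ratios slow swimming and depress clearance, so simply underfilling a vessel could raise grazing through shape alone. Choosing a narrower vessel to preserve depth could lower it.

**Geometry.** Diameters will follow D = (4V/(πr))^(1/3). For 160 and 240 mL, these are 8.0 and 9.1 cm at r = 0.4, and 6.3 and 7.3 cm at r = 0.8. Each combination will have six grazed vessels and six grazer-free controls, with matched animal size, starting food and intermittent mixing.

**Model.** Clearance is V × ln(Cc/Cg)/(Nt), for final control and grazed densities Cc and Cg, N animals and t hours. We will fit volume, ratio and their interaction, because constant-ratio scaling is unverified and still changes absolute depth.

**Checks.** We will compare oxygen and control densities across geometries, although agreement cannot exclude a shape effect on the animals.

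**Decision.** Any replacement vessel will match our routine vessel's ratio and be run beside it before adoption.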